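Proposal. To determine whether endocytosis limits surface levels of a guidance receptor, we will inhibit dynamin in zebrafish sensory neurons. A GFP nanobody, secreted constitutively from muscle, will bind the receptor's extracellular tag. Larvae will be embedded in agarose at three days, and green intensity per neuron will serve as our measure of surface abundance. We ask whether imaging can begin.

Review. This design assigns a long-lived label to one compartment while giving it ample time to leave. Under those conditions, signal reflects history. Protein chemists see this when an exchangeable probe hops from its target to a partner subunit, implicating the wrong protein.

Here, nanobody carried into endosomes would be scored as surface receptor, especially in controls. Inhibition could then dim the neurons and suggest a surface loss that never occurred.

Such reporters can draw most of their brightness from internalised receptor, as probably happens in worm neurons. Find out whether yours does before starting. Compare summed punctate and diffuse green in controls, and test puncta for overlap with AP-2 and the endosome marker Rab7. Verify the block, then report intensity and puncta per micron separately. A fall in both should first suggest reduced uptake.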